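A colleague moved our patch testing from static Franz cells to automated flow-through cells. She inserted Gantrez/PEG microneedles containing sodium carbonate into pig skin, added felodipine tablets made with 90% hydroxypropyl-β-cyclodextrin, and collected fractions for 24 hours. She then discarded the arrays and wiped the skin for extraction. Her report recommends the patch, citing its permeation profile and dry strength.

The recommendation is premature. Under this much cyclodextrin, Gantrez/PEG needles can shed their tips in skin despite good dry strength, whichever cell holds them. Her cleanup removed the chance to notice. She should repeat the full exposure, adding citric-acid-crosslinked PVA/PVP arrays and, for both gels, control tablets with glucose replacing cyclodextrin. Before wiping, she should inspect needles and pores under magnification. Breakage confined to cyclodextrin calls for a different gel, probably PVA/PVP. Evidence for the effect is sparse, so approval should rest on seeing her own gel and tablet survive together.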